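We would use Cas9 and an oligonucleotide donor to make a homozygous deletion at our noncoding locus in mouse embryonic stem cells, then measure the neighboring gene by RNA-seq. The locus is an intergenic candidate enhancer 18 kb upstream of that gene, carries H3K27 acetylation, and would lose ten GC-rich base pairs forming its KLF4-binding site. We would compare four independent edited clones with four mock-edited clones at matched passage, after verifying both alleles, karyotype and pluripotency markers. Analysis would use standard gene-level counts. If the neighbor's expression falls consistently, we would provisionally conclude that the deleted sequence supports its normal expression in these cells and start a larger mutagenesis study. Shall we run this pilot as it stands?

The pilot depends on a fall in counts reflecting the loss of these ten bases, so the first consideration is whether the edit could distort the measurement itself. The site is intergenic and 18 kb upstream, so the deletion removes none of the neighbor's counted sequence and should not affect read mapping or directly destabilize its transcript.

Editing damage is the next concern. Cas9 can leave a large deletion on one allele that makes a clone appear homozygous, but both alleles are to be verified. Karyotyping, pluripotency markers and matched passage address the main ways a clone could drift into a different expression state. Sporadic off-target changes or clonal variation are unlikely to produce a consistent fall across four independent clones relative to four controls. A recurrent off-target edit is conceivable with a shared guide, but it would have to arise in nearly every clone and also lower this particular gene, which is too remote a coincidence to block a provisional conclusion.

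The deletion also changes spacing and creates a new junction. Ten base pairs is about one helical turn, so flanking sites would roughly retain their orientation. An overlapping motif could be lost or a new one formed, but the claim does not name KLF4 as the cause, and the proposed mutagenesis is the right way to distinguish these mechanisms.

Finally, redundant sites could mask a contribution, and four clones per group could miss a small one. That would limit the meaning of a negative result without weakening a consistent decrease, which is the stated trigger for further work.

The design matches the modest inference drawn from it, and I recommend running the pilot as it stands.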